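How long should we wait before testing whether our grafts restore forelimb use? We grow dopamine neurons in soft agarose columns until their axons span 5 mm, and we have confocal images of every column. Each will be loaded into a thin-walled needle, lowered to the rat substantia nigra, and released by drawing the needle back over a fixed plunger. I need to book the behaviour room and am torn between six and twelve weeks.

Either date assumes the tract arrives intact. Brain tissue can enter your open needle during descent and crush the column lengthwise before release begins. Cover the loaded needle with snug, sterile polymer tubing, heat-sealed at the tip, with three lengthwise cuts through the seal. At full depth, clamp the needle and pull this sheath upward until it tears open. Then retract both over the stationary plunger. Support is limited to qualitative rat observations, so before booking, check a few brains immediately after implantation against your confocal images.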